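Dear colleague,

DNA fragment sizing is meant to identify alleles by their length, down to a single base. But fragments made with Taq polymerase can lengthen by one base during storage, probably because the enzyme never quite stops. Given enough time, a clean peak may stand at the wrong position.

Plasma arginine measurements are meant to report what circulates in an animal. Leave mouse blood on ice for two hours, however, and much of the arginine may give way to ornithine, probably through arginase. Each tube carries the means of its own alteration, and delay lets the later form displace the earlier one.

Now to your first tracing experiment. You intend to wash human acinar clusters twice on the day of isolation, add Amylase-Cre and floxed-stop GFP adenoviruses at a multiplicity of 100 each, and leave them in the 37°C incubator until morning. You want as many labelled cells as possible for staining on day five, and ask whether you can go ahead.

You too have a long pause with nothing to restrain the sample, so expect some of its original form to be gone by the end. The acinar cell corresponds to the true allele or the arginine, and its duct-like successor to what replaces them. The mechanism differs, but as the amylase promoter winds down, arriving vectors make less Cre. You would miss many of the cells that you hope to follow.

Those other samples need more than chilling. Yours are held in their differentiated state at 4°C, and adenovirus, unlike lentivirus, still transduces them there. Keep your doses, but use cold serum-free Advanced RPMI and put the clusters in the refrigerator for the whole night. That labels nearly 30% of cells, an improvement on your incubator. They will look negative in the morning, because almost no reporter is made in the cold. Wash away the virus, add medium with 5% fetal bovine serum, and give them five days at 37°C before scoring.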